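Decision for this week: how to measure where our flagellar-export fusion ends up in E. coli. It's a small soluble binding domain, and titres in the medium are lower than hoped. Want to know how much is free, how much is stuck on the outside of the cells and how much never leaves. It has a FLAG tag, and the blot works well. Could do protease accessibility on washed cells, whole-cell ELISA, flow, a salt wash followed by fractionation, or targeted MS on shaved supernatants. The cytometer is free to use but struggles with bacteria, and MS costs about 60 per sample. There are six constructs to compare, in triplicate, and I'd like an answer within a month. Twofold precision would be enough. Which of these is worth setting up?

Set up the salt wash and fractionation, read by your FLAG blot. It measures all three pools, and eighteen cultures should take about two weeks.

Spin 1 mL of culture and keep the medium. Wash the cells gently for ten minutes in cold buffered 0.5 M NaCl, then lyse and separate soluble from insoluble material. TCA precipitate the medium and wash if needed. Load equal culture equivalents beside unfractionated culture and a twofold dilution series, and probe GroEL for lysis. Use low-binding tubes and avoid filters, which can swallow dilute protein.

Salt can miss tightly bound material, so check your best two constructs with proteinase K (100 µg/mL, 30 minutes on ice, stopped with PMSF), including a lysed control. Skip flow, ELISA and MS, which add little at twofold precision. Shaving could also overstate the stuck pool, since soluble flagellar export substrates can appear only in the trypsin-treated supernatant without being surface anchored.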